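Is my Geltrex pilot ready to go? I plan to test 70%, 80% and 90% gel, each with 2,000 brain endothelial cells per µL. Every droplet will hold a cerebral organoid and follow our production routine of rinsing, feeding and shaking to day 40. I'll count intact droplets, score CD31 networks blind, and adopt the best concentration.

**Best answer**

Pilots can mislead when they spare a system the demands of real use. Blockers of the peptide substance P, for instance, seem inactive on colonic nerves during brief inflation, probably because too little is released, but work during prolonged, stronger inflation.

For your job, the equivalent would be endothelial cells alone in a still plate. That favours soft gel, missing both its breakage under shaking and the way that 80% gel delivers cells to tissue as it degrades.

But nothing is left out of your pilot. The organoid, handling and duration all match production. Run it as planned, and adopt the concentration with the best networks among those whose droplets survive.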